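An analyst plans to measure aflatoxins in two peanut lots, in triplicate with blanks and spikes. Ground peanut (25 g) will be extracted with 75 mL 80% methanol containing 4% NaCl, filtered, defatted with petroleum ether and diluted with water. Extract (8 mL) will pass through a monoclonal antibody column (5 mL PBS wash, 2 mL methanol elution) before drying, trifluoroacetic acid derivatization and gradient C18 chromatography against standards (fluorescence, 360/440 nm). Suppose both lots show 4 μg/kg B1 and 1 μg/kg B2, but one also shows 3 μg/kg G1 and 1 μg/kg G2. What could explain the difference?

The obvious reading is that the lots carried different moulds. Aspergillus flavus typically makes only B aflatoxins, whereas A. parasiticus and some relatives make both B and G.

Could fluorescent peanut components be posing as the G toxins? They would have to survive defatting, stay on a selective antibody column through washing, and match the retention times of two separate standards, in just one lot. That is very unlikely, especially as G1 exceeding G2 is the natural pattern, and the blanks and spikes check contamination and recovery.

The difference is best taken as real. The B-only lot fits A. flavus, while the other was probably colonised by a G producer such as A. parasiticus, alone or alongside it.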